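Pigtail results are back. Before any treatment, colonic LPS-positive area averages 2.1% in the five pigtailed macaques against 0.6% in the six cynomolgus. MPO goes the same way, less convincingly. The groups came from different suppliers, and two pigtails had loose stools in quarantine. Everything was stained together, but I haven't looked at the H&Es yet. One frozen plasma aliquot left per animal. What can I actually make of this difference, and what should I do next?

It's suggestive, as pigtails are prone to microbial translocation at baseline, but you can't separate species from supplier, and two animals could be driving the mean.

1. Plot individual values, with and without the loose-stool pair, and confirm the LPS lies within the lamina propria.
2. Have the H&Es read blind for colitis and parasites. High LPS in unaffected pigtails would make active enteric disease a less likely explanation.
3. Check quarantine and antibiotic records, and test stool for Campylobacter, Shigella, Salmonella, Yersinia and parasites.
4. Before calling the pigtails leakier, check for claudin-3 breaks and LPS in any available peripheral nodes. Colonic LPS and MPO can be high despite intact epithelium in green monkeys, though that may not apply to macaques.
5. Then thaw the plasma once, run sCD14 and LBP together, add I-FABP if volume allows, and refreeze the rest in small aliquots.

Report it as a cohort difference in staining and analyse treatment against each animal's baseline. A species claim needs animals with matched source and housing.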